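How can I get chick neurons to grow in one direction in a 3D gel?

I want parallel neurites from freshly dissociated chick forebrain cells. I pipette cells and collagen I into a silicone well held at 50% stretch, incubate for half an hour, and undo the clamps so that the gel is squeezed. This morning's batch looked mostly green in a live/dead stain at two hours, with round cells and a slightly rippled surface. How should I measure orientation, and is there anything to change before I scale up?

Best answer: The usual approach is to let the gel set, compress it and trust a same-day stain, but that stain misses delayed death. Releasing this much stretch after setting can kill most embedded neurons within three days, even round ones without neurites. I would recast, releasing while the collagen is still partly liquid.

Short fibrils apparently rotate in the fluid and guide later assembly. A finished network buckles, which would explain your ripples, and probably passes damaging stress to the cells. The same strain applied early preserves survival, so fix the timing first.

1. Coat a well about 0.35 mm deep in 1 mm silicone with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, for two hours so that collagen sticks. Rinse and dry it.
2. Stretch it by 30–40%, perpendicular to the direction you want. More stretch adds little alignment.
3. Load ice-cold, neutralized 2.5 mg/ml collagen with 2–4 million cells/ml. Fill an unstretched control too.
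4. Release after about five minutes at room temperature, as the first fibrils appear.
5. Finish gelation for 30 minutes at 37 °C, then add medium.
6. On day 3 or later, compare survival with the control by live/dead staining and a metabolic assay.
7. At several depths, measure fibril and neurite angles θ from the intended direction and average cos(2θ). Zero means no net alignment, and one means perfect alignment.

Temperature, pH, concentration and batch all shift gelation, so image labelled collagen and pick the earliest release that aligns well. Around three minutes tends to leave fibrils random. Holds up to 15 minutes can align them, but the latest safe time for neurons is unknown.

The evidence for delayed death is qualitative and limited to embryonic hippocampal neurons at 50% stretch. Your day 3 comparison will show how chick cells fare.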